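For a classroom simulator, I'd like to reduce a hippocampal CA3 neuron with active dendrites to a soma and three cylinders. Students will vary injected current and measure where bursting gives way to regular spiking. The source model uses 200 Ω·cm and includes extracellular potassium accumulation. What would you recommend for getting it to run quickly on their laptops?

Most people would merge branches and compensate with dendritic load. In Purkinje models, heavy merging shortens dendrites and removes tonic firing despite added load. A long, thin, active coupler between soma and dendrites, plus refitted potassium accumulation, restores it. That is reason to check your CA3 reduction.

If a mode vanishes, test longer and shorter couplers at 200 Ω·cm with accumulation and distal densities fixed. Next vary accumulation without a coupler, preferring that if sufficient. Failing both, tune them jointly or keep more compartments. Give students the simplest version showing all the source model's modes.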